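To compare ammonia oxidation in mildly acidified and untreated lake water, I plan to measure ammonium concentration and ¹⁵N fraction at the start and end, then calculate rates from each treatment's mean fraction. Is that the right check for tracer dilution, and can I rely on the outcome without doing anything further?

Yes, it is the right check. It reveals unequal dilution, which biases comparisons based on the initial fraction. In at least one lake, those comparisons show a 10–15% drop on acidification that nitrite isotope dilution does not. Using the mean is the first correction to try, though it hasn't been shown to reconcile the two.

Further work depends on your outcome. If the difference disappears, report the corrected rates without claiming inhibition. If it stays, dilution doesn't explain it, so collect fresh water and confirm the effect.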